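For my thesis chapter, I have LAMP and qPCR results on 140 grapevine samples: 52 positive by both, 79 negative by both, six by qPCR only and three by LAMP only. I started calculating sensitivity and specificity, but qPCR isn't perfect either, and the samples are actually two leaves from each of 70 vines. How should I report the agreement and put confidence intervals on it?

Report it as an agreement study, with confidence intervals from a bootstrap that resamples whole vines. That avoids treating qPCR as truth and allows for the paired leaves.

Show the two-by-two table, then give overall agreement of 93.6% (131/140), positive specific agreement of 92.0% (104/113), negative specific agreement of 94.6% (158/167) and Cohen's kappa of 0.87. If your examiners expect qPCR as the comparator, your sensitivity and specificity become positive and negative percent agreement, at 89.7% (52/58) and 96.3% (79/82).

For the intervals, draw 70 vines with replacement, keeping both leaves and all their results together. Recalculate each statistic, repeat 5,000 times, and take the 2.5th and 97.5th percentiles. Arranging the data as one row per vine makes this easy with R's boot package. Record your seed.

In the same bootstrap, estimate the difference in positive rates (39.3% for LAMP and 41.4% for qPCR), since the ordinary McNemar test assumes independent leaves. Six versus three discordants gives no good evidence of a difference, though it doesn't establish equivalence.

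Finally, list the nine discordant leaves with their Cq, LAMP time and partner leaf's results. Late Cqs would suggest low titre, while a qPCR-positive partner makes a LAMP-only result more credible. If growers would act on whole vines, add a vine-level comparison, counting either leaf positive as positive, with Wilson intervals for percent agreement.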